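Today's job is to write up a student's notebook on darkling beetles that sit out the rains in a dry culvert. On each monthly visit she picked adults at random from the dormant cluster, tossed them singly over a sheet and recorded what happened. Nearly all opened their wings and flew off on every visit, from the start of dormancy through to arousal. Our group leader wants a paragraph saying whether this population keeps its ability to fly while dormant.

Is tossing good enough to answer this? It causes trouble when dormant beetles fail to react and someone reads their stillness as loss of flight. Had the notebook been full of zeros, I would have wanted these rain-shy animals retested on a wet earthen tile ringed by water, where getting dry means taking off.

Her beetles did react, though, on every visit. A toss can miss a capable flier, but it cannot make an incapable beetle fly away. These are direct observations of the ability we are asking about, and they cover the whole dormant period. Setting up trays would not change the answer, so I will use her data as they stand.

I will tabulate the number flying out of the number tossed for each month and write that the population retained flight ability throughout dormancy. The few that dropped to the sheet go down as showing no flight, with no claim about their muscles. I will also say that she did not measure distance or endurance, and then send the paragraph on.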